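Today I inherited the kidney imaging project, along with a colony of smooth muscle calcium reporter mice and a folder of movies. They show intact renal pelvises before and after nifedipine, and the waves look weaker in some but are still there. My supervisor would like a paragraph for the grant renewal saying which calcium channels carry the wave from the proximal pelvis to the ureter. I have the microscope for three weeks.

I can't write that paragraph from nifedipine alone, since its effect here can be anything from slight to total. Its relatives disagree too. At 1 µM, I'd expect isradipine to wipe out visible waves and nicardipine to leave them coming as often and travelling as far. My conclusion would depend on the bottle I picked up.

Leftover waves could be using Cav1.3, which is harder to block than Cav1.2. Missing waves could mean isradipine has reached T-type channels too. So my priority is to run those two drugs side by side over a wide range, with TTA-A2 as a selective T-type probe and a vehicle arm on the same clock.

I'll start with three mice per arm and let the variability tell me how many more to request. Each drug goes from 1 nM up to 10 µM in tenfold jumps, with ten minutes to settle and five to record. For any single-dose movies, I'll take ten minutes of baseline and twenty at 1 µM.

I need separate proximal and distal readings of frequency and amplitude, as something like half the waves normally never arrive. I'll draw a line down each pelvis, make a kymograph, divide every wave's distance by the longest in that recording, and multiply by 100. Stalled waves stay in, and each mouse contributes one mean. I'll also trace the wall in case it keeps squeezing after the flashes disappear.

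I should settle my wording now. If both dihydropyridines suppress waves under 1 µM, I'll say the data support L-type dependence. If it's only isradipine, I'll say "isradipine-sensitive", possibly through Cav1.3, T-type channels, or both. A TTA-A2 effect lets me add a T-type contribution, but won't tell me how isradipine works. If waves persist, I won't claim independence, even with a flat response to 60 mM KCl, because depolarising the tissue improves the block.

These explanations rest on little evidence, and my reporter can't reveal which cells are affected. The renewal should propose cell-specific deletions.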